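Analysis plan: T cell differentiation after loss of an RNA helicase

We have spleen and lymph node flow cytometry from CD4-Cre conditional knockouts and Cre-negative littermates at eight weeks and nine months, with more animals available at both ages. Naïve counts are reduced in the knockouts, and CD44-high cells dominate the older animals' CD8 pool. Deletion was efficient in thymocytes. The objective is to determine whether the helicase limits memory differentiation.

Comparing memory frequencies between genotypes is the natural first analysis, but it assumes that the CD44-high cells are mutant. Rare undeleted cells can expand and fill that gate as mutants disappear.

We will therefore first sort naïve, CD62L+CD44+, and CD62L−CD44+ cells from both CD4 and CD8 lineages at both ages, even where frequencies look normal, and distinguish floxed from deleted alleles by genomic PCR. Populations retaining the gene will be reported as outgrowth following the mutants' failure to persist or compete. Only confirmed deleted populations will inform conclusions about differentiation.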